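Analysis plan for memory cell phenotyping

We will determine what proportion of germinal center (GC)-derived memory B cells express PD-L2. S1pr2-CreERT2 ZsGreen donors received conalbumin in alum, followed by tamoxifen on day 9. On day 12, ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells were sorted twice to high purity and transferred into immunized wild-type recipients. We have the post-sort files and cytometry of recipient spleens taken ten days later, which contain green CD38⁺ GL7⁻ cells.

Origin is uncertain when memory cells are collected directly from a tamoxifen-treated S1pr2-CreERT2 mouse, because the driver also labels activated cells that become memory outside GCs. That setting calls for a division-history reporter, although reports on the extent of the mixing disagree. Here, the transferred cells were purified GC cells, and the recipients have no reporter of their own. Green memory cells therefore descend from GC cells, and we will use conventional gating.

1. We will check the post-sort files to confirm the GC phenotype of the input, and record its purity for each transfer.
2. We will apply compensation from single-stained controls, select live singlets, and exclude cells bearing CD4, CD8, NK1.1, or F4/80.
3. We will gate B220⁺ ZsGreen⁺ donor cells, using host B cells to define background fluorescence.
4. Within that gate, we will count all CD38⁺ GL7⁻ cells as GC-derived memory. Cells that remain CD38⁻ GL7⁺ CD95⁺ will be tallied separately as persisting GC cells.
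5. We will retain memory cells of every isotype, whether or not they bind antigen detectably, since further restrictions would only remove valid descendants.
6. We will set the PD-L2 threshold with a fluorescence-minus-one control and apply it to all samples stained in the same session.
7. For each recipient, we will divide the number of PD-L2⁺ green memory cells by the total number of green memory cells. Raw event counts will accompany every proportion, because recovery after transfer is often low.
8. We will plot each recipient separately and report the median and range, noting which animals shared a donor pool.

The result will be reported as the PD-L2⁺ fraction of splenic memory derived from day 12 GC cells, measured ten days after transfer. No additional cross or correction for origin is needed.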